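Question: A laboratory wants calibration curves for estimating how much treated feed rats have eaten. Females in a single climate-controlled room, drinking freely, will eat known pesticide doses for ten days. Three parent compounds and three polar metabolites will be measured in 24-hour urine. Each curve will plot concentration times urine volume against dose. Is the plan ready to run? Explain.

Model answer: The plan applies a correction without asking how much there is to correct. Where conditions are standardised, a measured correction factor may contribute more noise than it takes away.

Volume is the factor here, and dilution its target. Uniform conditions and day-long sampling probably smooth out much of the dilution, leaving metabolic differences that volume cannot fix. Incomplete collection adds fresh error, so the intake estimates could become less precise.

The analysis therefore needs changing. Limited evidence indicates that conversion can worsen most curves in such a panel, with even polar metabolites gaining only a few hundredths of R², if anything. The laboratory should calibrate on concentration first and check whether volume shifts with dose. It should then compare both fits for each analyte, bootstrapping rats within dose groups, and use amount only where the interval shows a convincing improvement.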